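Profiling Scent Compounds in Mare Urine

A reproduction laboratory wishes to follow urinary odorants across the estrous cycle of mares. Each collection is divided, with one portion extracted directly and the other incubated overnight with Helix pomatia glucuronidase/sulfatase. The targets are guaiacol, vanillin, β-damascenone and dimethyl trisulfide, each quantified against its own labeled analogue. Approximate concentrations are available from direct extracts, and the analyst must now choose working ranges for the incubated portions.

Two of these targets, damascenone and dimethyl trisulfide, lack an obvious conjugation site and are therefore easily underspiked. In human urine, treatment nevertheless raises them roughly thirtyfold and fifteenfold, enough to overrun a calibration centered on untreated levels. Calculate each treated spike as untreated concentration × urine volume × measured fold increase, and add it after incubation. The human factors are tentative starting values, so establish equine ones on several individual mares. Adjust the spikes until analyte and standard are about equal, and calibrate from 1:5 to 5:1.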